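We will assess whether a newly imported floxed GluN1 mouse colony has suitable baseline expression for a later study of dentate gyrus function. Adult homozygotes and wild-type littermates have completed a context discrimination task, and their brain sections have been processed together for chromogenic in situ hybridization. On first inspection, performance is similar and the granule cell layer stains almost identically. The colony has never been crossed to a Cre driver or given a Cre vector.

We will compare staining in matched sections, blind to genotype, using the animal as the unit of analysis and reporting the difference with its confidence interval. Task performance will be analyzed separately.

Near-normal staining can conceal many receptor-deficient neurons when Cre has removed the gene from some cells in a crowded layer. These mice have never encountered Cre, so that source of mosaic loss is absent and scoring individual neurons for NMDA currents is unnecessary. If the comparisons confirm similar staining and performance, we will accept the colony for the planned study.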